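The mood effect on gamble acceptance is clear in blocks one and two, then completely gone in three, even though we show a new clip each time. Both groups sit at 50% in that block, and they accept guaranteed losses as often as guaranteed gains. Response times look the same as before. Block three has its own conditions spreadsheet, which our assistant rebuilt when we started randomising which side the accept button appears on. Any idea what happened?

Almost certainly, block three's responses are being scored against the wrong side. If the accept button moves but the scoring still treats, say, left as accept, half the choices get flipped and everything averages to 50%, even guaranteed gains and losses. Faded mood wouldn't make people accept sure losses, and normal response times suggest they're still deciding properly.

To check, take the guaranteed gains in block three and split them by the logged accept side. Acceptance near 100% on one side and near zero on the other means the mapping is reversed for one side, and you can recode from the raw keypresses. That same split would appear if the labels never actually moved while the scoring did, so run the block yourself and watch.

If both sides sit at 50%, the logged side probably doesn't match the display, or the gamble values were shuffled separately from their labels during the rebuild. Accept every gamble in a test run, record the screen, and compare it with the output. Also compare the spreadsheet's column names and values with block two's.

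Keep copies of the raw files and the faulty sheet, then drive both display and scoring from one side variable. Confirm that recoding restores sensible guaranteed choices before looking at mood. If the displayed side can't be reconstructed from logs or a saved seed, report blocks one and two and explain the fault.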